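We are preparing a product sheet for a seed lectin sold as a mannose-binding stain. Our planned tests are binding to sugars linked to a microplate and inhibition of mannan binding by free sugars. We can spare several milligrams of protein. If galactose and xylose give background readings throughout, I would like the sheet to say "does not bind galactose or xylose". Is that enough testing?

That sentence needs evidence from the free sugars binding, or failing to bind, in solution. The plate tells you about linked sugars, and inhibition tells you about the sites that hold mannan. A ligand can fail both tests. The fucose-binding lectin PHL takes up free galactose with roughly millimolar affinity, in separate pockets that cannot accept it tethered through the anomeric oxygen. Nobody knows how widespread such pockets are, so test your product by isothermal titration calorimetry.

Dialyse the lectin and dissolve the sugars in the dialysis buffer. Load 50 µM protein and deliver 20–50 mM sugar in twenty 2 µL portions at 25°C. Include mannose to show that the batch is active, and correct every run with a sugar-into-buffer blank. Where binding appears, adjust concentrations to reach several times the dissociation constant. Where it doesn't, try a second temperature, as the binding heat may be small at the first.

If either sugar binds, print its affinity on the sheet. If both of its runs are flat, print "no detectable binding" and the range tested.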